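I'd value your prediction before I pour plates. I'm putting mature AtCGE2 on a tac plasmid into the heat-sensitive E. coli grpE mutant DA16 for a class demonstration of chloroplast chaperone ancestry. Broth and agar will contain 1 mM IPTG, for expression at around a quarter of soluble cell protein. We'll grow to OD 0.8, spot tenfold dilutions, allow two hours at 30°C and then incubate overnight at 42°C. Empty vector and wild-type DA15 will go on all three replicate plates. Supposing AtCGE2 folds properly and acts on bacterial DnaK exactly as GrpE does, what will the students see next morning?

I'd expect DA15 to grow well down the dilution series, and both the empty-vector and AtCGE2 strains to grow poorly or not at all, perhaps leaving a haze in the heaviest spots.

My first thought was that a perfect GrpE substitute ought to rescue, but a quarter of soluble protein is an enormous dose. DnaK is roughly one or a few percent of cell protein, and normally outnumbers GrpE dimers. You'd be reversing that, with something like a tenfold or greater excess of exchange factor.

What would that do? GrpE releases ADP from DnaK, allowing ATP to bind and the client to leave. With far too much of it, DnaK can't hold clients long enough to help them, just when 42°C makes that essential. If AtCGE2 behaves exactly like GrpE, it will share that inhibitory effect, on top of the burden of making so much protein. The two hours at 30°C won't help, since the cells arrive induced and stay on IPTG. Your students could easily conclude that a fully functional protein doesn't work.

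So I'd pour a trial series first, say 0, 10, 50 and 100 μM IPTG alongside 1 mM, and grow the broth cultures uninduced. The tac promoter is leaky enough that you may get rescue with no inducer. Keep duplicate plates at 30°C, and use whichever concentration rescues best for the class.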